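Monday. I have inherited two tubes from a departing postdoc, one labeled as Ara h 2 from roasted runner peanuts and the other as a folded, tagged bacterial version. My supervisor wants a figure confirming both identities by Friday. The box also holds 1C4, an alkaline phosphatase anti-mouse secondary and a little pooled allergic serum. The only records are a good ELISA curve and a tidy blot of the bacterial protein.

My instinct is to skip DTT, since disulfides hold this protein together and the antibody works on plates. But neither fact tells me what it binds after transfer. In fact, 1C4 can fail altogether on the roasted-peanut form unless I reduce it. The old blot is no guide, because the recombinant shows up under both conditions.

So reduction is my default. I will mix 15 µL of each protein with 5 µL of 4× SDS buffer containing 300 mM DTT, and make matching tubes lacking DTT. After 10 minutes at 95 °C, I will load 2 µg portions, putting the two sets on opposite sides of the gel. I will probe with 1C4 at 1:1,000 and secondary at 1:5,000, then develop with BCIP/NBT. Coomassie and a serum IgE blot can tell me whether any silent lane contains protein.

I am looking for two reduced natural bands at about 16–18 kDa, with the tagged protein slightly above. An empty unreduced lane would not overturn that identification. The cause has not been established, so my legend will not blame roasting.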